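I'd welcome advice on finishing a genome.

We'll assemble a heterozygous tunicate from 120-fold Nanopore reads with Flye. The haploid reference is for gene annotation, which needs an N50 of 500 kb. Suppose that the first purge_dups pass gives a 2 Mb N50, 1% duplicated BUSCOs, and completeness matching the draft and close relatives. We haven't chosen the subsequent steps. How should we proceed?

Whenever two versions of a genome go into one assembly, I look for doubled loci and contigs broken at the forks between them. Where these survive a purge, the answer is to remove the haplotigs' reads and rebuild repeatedly, keeping the best round.

That effort pays only if there is substantial damage left to repair. In your scenario, duplication is already low and contiguity is four times what you need, with no genes evidently lost. One purge would have done the job. Take that assembly, polish it as usual, and begin annotating.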